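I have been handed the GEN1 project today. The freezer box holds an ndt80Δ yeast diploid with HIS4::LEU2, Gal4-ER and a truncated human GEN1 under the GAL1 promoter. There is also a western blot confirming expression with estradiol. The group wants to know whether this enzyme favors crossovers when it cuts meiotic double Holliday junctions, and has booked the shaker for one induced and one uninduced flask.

What would the uninduced flask tell me? Subtracting it assumes that background recombination runs identically in both flasks. But ndt80Δ cells go on breaking their DNA, so young intermediates are always on their way to becoming noncrossovers. GEN1 would probably cut some of those as well. I would then subtract noncrossovers that never formed by that route in the induced flask, and an unbiased enzyme could look crossover-specific. That mechanism is an inference, but I can avoid depending on it by getting rid of the background.

Could I remove Sgs1 from the start? No, I need it to build normal crossover-designated junctions efficiently. I have to let those form and then turn off breakage.

So the shaker can wait while I cross in REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1. Rapamycin will then pull Rec104 out of the nucleus and stop new breaks.

The pilot matters most. I will stain for Zip1 and, at 80–85% full synapsis, probably hour seven, give half the cells 1 µg/mL rapamycin and half vehicle. Breaks should approach background in about an hour. I need junctions, crossovers and noncrossovers all flat with rapamycin, and noncrossovers still climbing with vehicle. Otherwise I check depletion and push induction back.

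For the real run, I will sample at about hour eight, divide each flask between 4 µM β-estradiol and vehicle, and collect until hour twelve. Junctions need psoralen crosslinking and XhoI, while products need XhoI plus NgoMIV. Two-dimensional gels should show mainly interhomolog double junctions that vanish as products appear.

My answer will be the crossover gain divided by the noncrossover gain, both in percent of lane signal since induction, within the flask given both drugs. Near one means unbiased. Cdc5 induction in mus81Δ will show whether I can detect real bias. With two replicates at one hotspot, I won't interpret small differences.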